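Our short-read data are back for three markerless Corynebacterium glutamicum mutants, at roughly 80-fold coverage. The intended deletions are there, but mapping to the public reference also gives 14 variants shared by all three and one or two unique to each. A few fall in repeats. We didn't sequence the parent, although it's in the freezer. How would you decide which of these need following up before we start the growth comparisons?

I'd sequence the parent now, from the stock used to make the mutants, and concentrate on the unique variants. The 14 shared ones are almost certainly differences between your lab strain and the reference, or systematic mapping errors. That number is unremarkable, and anything also in the parent is controlled for in your comparisons. The exception is if all three mutants came through one intermediate or colony that acquired its own changes.

Run all four through the same pipeline, such as breseq, and inspect the reads at each unique site in every strain, since an apparently unique variant may simply have missed the calling threshold elsewhere. Then sort them as follows:

- Believe calls with near-normal depth, good mapping quality, support on both strands and over 90% of reads agreeing. Intermediate frequencies suggest mismapping or a mixed stock.
- Follow up frameshifts, stops, missense changes and likely promoter changes, especially in metabolic, transport, regulatory or essential genes. Confirm these by Sanger sequencing in mutant and parent.
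- Check anything within the homology arms against your deletion plasmid, as PCR errors can be carried in and affect a neighbouring gene.
- Give low priority to synonymous changes and those well away from promoters.
- Set aside repeat calls that have poor mapping quality or also appear in the parent. If a unique one could matter, amplify it from unique flanking sequence.

Also look at coverage and new junctions, because ordinary variant calling misses insertion sequence movements, duplications and prophage loss. Confirm that no vector sequence remains.

You needn't hold up pilot growth curves while you wait. If a mutant has a worrying secondary change, check a sibling clone from the second crossover, which may save rebuilding it. For the final comparisons, use two independently derived clones per deletion where possible, and complement any phenotype or restore the wild-type allele. Rescue is your best evidence that the deletion is responsible, whatever else the strain carries.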